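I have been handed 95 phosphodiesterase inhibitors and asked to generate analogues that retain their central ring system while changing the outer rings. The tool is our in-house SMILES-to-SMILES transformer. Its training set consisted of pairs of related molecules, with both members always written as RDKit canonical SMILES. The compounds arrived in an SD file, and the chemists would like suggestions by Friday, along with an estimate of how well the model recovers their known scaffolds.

My first decision is how to write the inputs. Atom order can be used to steer a model trained on randomised, aligned pairs. Those pairs tend to share their openings, and the model seems to learn to leave the beginning alone and change what follows. With such a model I would put the central ring system first.

This transformer, however, has only ever seen canonical strings. Reordering would give it a style of input it never learned to read, and could well lower recovery. The ordinary preparation is the right one.

I will convert the SD file to RDKit canonical SMILES, using the same standardisation as in training, and generate with our usual settings. Then I will remove invalid outputs and duplicates, check which molecules retain the core, and extract Bemis–Murcko scaffolds. For each inhibitor, recall will be the fraction of distinct known scaffolds found, with its own left out of numerator and denominator. The chemists will get the mean recall, a separate pooled figure and the suggestions that keep their core.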